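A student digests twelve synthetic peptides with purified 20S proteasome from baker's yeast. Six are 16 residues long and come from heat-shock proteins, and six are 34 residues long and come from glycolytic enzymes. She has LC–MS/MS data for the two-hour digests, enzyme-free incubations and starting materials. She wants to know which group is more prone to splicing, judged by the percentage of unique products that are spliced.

**1. Which group will probably score higher, even if protein family is irrelevant?**

The 16-mers will, despite offering fewer fragment pairings. Products retaining a substrate end are about half spliced, against roughly 13% of internal products, probably because end fragments need only one cut and are plentiful. Extra length adds interior but no ends. These figures are provisional and may differ in yeast, so she should measure her own.

**2. What should she compare instead?**

She should call a product terminal if any part of it includes the substrate's first or last residue, call the rest internal, and flag ambiguous mappings. The overall share is wT + (1 − w)I, where w is the terminal fraction and T and I are each class's spliced fractions. If the groups differ only in w, length is the likely explanation.

**3. Is subtracting the enzyme-free products enough cleanup?**

No. Digested synthesis impurities can look spliced and appear only with enzyme. She should search the starting materials for faulty precursors, especially deletions, exclude products sharing their junctions, and confirm key products with independently synthesized substrate.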